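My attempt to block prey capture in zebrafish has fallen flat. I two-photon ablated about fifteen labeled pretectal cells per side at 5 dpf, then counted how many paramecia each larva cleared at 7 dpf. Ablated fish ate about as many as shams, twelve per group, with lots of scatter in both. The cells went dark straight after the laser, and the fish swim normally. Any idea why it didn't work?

Most likely the assay is too noisy to reveal a partial deficit, though the cells may also have survived.

- Clearance varies widely, and poor hunters catch up over time. Match fasting, give each larva about thirty paramecia, and count every ten minutes, including fish-free dishes. Aim for 25 larvae per group, and film eye convergence and strikes.
- Going dark can mean bleaching. Reimage after 24 hours, and if fluorescence returns, increase power or dwell time gradually.
- Spared or unlabeled neurons may suffice. Ablate more of the population and test the next day to limit recovery.

Reimage first, since that is quickest. If the cells are gone and filmed hunting is normal, try a broader driver with nitroreductase ablation.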